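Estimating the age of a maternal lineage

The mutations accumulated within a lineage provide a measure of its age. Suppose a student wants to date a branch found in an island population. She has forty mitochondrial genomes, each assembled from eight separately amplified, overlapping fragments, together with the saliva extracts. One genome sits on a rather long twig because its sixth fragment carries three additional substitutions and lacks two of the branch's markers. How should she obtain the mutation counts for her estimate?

She must first establish that this genome represents one person. Mitochondrial DNA does not recombine, so discrepancies confined to a fragment suggest exchanged samples. Repeating fragment six alone cannot settle the matter. It would reproduce perfectly if it were correct and the other seven came from someone else, in which case this islander might not belong to the branch at all.

1. List differences from the reference, find the best-fitting lineage, and record extra and missing variants.

2. Seek a second lineage explaining them, including among the laboratory's other samples. See whether the switch follows fragment boundaries.

3. Weight coding transversions and indels 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths 0. Omitting private variants, sum the conflicts against each lineage and take the smaller total. Investigate from 3, and strongly suspect a mosaic from 6. These cutoffs rest on limited evidence, and short fragments, close relatives or poorly known lineages can escape them.

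4. **Retest both sides from the original extract.** Amplify and sequence all of fragment six with its overlaps, plus at least one other fragment containing sites that distinguish the lineages. Test every fragment if DNA permits. Old PCR products would preserve any exchange.

5. Classify each new sequence independently. Usually the odd fragment changes to match the confirmed majority and is replaced whole. If the majority changes instead, resequence the genome. If both reproduce and fit one lineage, accept the private variants. If two lineages persist, investigate contamination or nuclear copies.

6. Check expected markers and raw-read agreement in the overlaps, and never patch individual sites. Search the batch for the donor, including near-identical genomes, and examine it for a reciprocal swap.

Only then should she rebuild the tree and count mutations, since borrowed variants would distort the age.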